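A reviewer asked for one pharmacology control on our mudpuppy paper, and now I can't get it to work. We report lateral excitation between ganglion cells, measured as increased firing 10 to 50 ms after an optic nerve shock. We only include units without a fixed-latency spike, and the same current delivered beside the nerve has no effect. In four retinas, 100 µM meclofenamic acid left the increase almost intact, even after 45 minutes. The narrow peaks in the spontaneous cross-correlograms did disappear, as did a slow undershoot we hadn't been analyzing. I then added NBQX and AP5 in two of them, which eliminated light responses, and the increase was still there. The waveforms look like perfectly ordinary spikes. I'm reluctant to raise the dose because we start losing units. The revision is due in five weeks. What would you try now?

Don't raise the dose, since the lost correlogram peaks and undershoot suggest the drug worked. Coupling alone is unlikely to explain your increase. The shock may briefly raise the cells' own excitability, which neither excluding fixed-latency units nor stimulating beside the nerve rules out. That mechanism is unproven, so first check your existing data for antidromic spikes, since slow, unmyelinated axons can jitter enough to escape your exclusion.

1. Compare trials with and without a spontaneous spike just before the shock, within one conduction time. Antidromic responses should vanish on those trials, beyond what ordinary refractoriness predicts. Expect at most one evoked spike per shock, often with drifting latency. Exclude units whose spikes collide.
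2. If responses survive, check for missorted antidromic spikes from neighbors. Look for refractory violations and shifted waveforms, then reanalyze your cleanest units.
3. If it's still unclear, vary current and shock rate in two or three retinas. A sharp threshold and tighter latency with stronger, less frequent shocks favor direct activation. Then trigger shocks from spontaneous spikes to force collisions, and finish with 100 to 200 µM cadmium plus meclofenamic acid to test for remaining chemical transmission. Firing that survives both tests favors an excitability change, though blockade may be incomplete.

Analyze that undershoot separately, especially on trials without an evoked spike. It could be your real coupling-dependent effect, although rundown or drug side effects could also explain its loss. If 100 µM picrotoxin plus 1 µM strychnine also removes it, that supports a route through coupled inhibitory amacrine cells.

The central claim probably must change even if nothing collides, so contact the editor early about reframing and an extension. Report the increase as firing that depends on nerve stimulation and resists gap junction blockade.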